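Dear colleague,

Whenever you hold a condition constant, you give a head start to the candidate that likes it best. A sulfated inhibitor may leave an enzyme crystal's binding site vacant at a pH where the true substrate binds well. Lower the pH and it binds too, possibly because acidic groups around it lose their charge.

Even winners can change places. Yeast extract cleared of small molecules makes more protein on creatine phosphate than on a sugar-derived fuel. Leave the extract crude and the order can flip, probably because the machinery for using sugar keeps its helpers.

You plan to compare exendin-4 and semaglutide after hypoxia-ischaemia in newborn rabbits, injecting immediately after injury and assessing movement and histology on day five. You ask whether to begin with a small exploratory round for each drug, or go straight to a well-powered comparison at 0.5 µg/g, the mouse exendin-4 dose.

Your second option fixes for both candidates a value chosen for one, so the outcome may reflect fit more than merit. That dose is your crystal's pH or your cleared extract, and you might abandon semaglutide needlessly.

Take the exploratory round. In injured neonatal mice, that amount of semaglutide can cause prompt, day-long hypoglycaemia and deaths that exendin-4 does not, probably wiping out its benefit. Rabbits may differ, so measure glucose in injured kits before dosing and at 30 minutes, 2 hours and 24 hours, and count deaths by group. If it falls, retest with one injection at half the dose and oral glucose, starting from the mouse figure of 2 mg/g and remeasuring to confirm correction.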